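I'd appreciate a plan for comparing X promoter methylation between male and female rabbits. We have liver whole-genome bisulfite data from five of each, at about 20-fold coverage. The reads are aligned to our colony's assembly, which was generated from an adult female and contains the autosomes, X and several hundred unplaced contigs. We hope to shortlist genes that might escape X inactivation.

You can use the standard analysis. Chromosome labels need extra checking when a male supplied the reference, since his Y may be hidden within other scaffolds. Yours was generated from a female, which rules out that source of error.

1. Check bisulfite conversion, remove duplicates and discard ambiguous alignments.
2. Retain CpGs with adequate coverage in both sexes, for example five reads in at least four rabbits of each. Males will have about half the female depth on X-specific sequence.
3. Analyse pseudoautosomal genes separately, and leave unplaced contigs out of the X summary.
4. For each promoter and rabbit, divide methylated calls by total calls.
5. Compare the sexes with animals as replicates, correct for multiple testing, and use autosomal promoters as a baseline.

CpG island promoters subject to inactivation are typically unmethylated in males and partly methylated in females. Low methylation in both suggests escape. Check that this contrast is visible in your data, then follow up the shortlist with allele-specific expression, since methylation is indirect evidence.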